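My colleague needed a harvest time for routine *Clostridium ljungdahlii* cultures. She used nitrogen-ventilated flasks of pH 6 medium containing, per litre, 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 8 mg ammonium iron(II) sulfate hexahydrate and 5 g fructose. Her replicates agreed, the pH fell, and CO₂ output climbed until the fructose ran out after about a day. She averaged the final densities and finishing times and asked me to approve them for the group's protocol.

**Review.** Her averages are suitable for the protocol.

Figures like these can mislead when yeast extract and tryptone are the only sources of trace metals. In that standard version of the medium, called YTF, this organism runs short of iron partway through the batch. Its metabolic rate flattens with fructose still present, and it takes around twice as long to deliver a substantially smaller harvest. Because the sugar eventually disappears and the replicates match, the slowdown is easily blamed on acid.

Her recipe, however, includes 8 mg/L ammonium iron(II) sulfate hexahydrate. This provides about 20 µM iron, the appropriate supplement for 5 g/L fructose. Her gas readings agree with that, since activity kept increasing until the carbon was spent. There is no plateau to explain and no reason to request a nutrient screen.

She should enter the mean final OD and mean time to fructose exhaustion, each with its spread, beside the full recipe. The group can schedule its harvests from those values.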